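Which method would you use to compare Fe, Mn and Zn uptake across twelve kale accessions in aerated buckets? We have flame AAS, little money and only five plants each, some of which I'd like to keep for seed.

I'd digest matched leaves from all five plants and run them by flame AAS. That cheaply ranks leaf accumulation and keeps every plant alive for seed.

- Grow plants in separate, randomized buckets if possible, at pH 5.8 with weekly solution changes.
- After four to six weeks, take the two youngest fully expanded leaves from each. Wash in dilute detergent, then deionized water, since dust inflates Fe.
- Dry at 65 °C and crush without steel tools. Digest 0.5 g in 5 to 10 mL nitric acid at about 95 to 120 °C in a fume hood, cool, finish with peroxide, and make up to 25 mL.
- Read Fe at 248.3, Mn at 279.5 and Zn at 213.9 nm against acid-matched standards, with blanks and a reference leaf in each batch. Zn may need diluting.

If you need total uptake, harvest three plants per accession and multiply concentration by dry mass, keeping roots separate because surface deposits can inflate their values. Solution depletion spares the plants, but I'd consider it only for Zn. Fe can precipitate, and Mn can leave solution without reaching the plants, even when chelated at pH 5.8. That share of Mn ranges from none to over half, so treat depletion as an upper bound and apply no fixed correction.

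Sample before chilling the seed plants, since most kale needs about eight to ten cold weeks to flower. It is also largely self-incompatible, so keep at least two per accession, preferably all five, and cross them by hand under mesh.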